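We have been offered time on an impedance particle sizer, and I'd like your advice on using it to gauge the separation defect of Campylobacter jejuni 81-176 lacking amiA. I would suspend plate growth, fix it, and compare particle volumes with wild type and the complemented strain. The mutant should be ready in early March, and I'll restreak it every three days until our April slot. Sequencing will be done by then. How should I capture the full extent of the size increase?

The wait from March to April amounts to about ten passages. This mutant loses its longest chains within five and grows faster too, with no suppressor detectable by sequencing. The basis is what is seen on plates and in micrographs, without chain counts, so I can't predict the change in volume. But any instrument given only April's culture will miss the most extreme chains.

Move the construction closer to the booking, or split the booking in two. Size the least-passaged independent isolates from 24-hour plates with both controls, then repeat after five passages, recording the passage number in every file. Suspend gently and don't filter away clumps. Photograph each suspension as well, because the sizer cannot distinguish a chain from an aggregate and may exclude the largest objects.

Compare whole distributions, especially their upper ends. Use the early run for severity and show the later run next to it. Ask the facility now for one session when the first isolates are due and another about fifteen days later.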